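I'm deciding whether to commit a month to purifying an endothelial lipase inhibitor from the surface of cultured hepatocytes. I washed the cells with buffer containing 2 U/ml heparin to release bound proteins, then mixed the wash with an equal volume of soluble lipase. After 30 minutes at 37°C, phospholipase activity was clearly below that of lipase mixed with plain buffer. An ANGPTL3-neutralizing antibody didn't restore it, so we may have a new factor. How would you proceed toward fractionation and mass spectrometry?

Your wash brings 1 U/ml heparin into the incubation, and your buffer control brings none. That concentration can speed the spontaneous inactivation of soluble endothelial lipase enough to mimic roughly 40% inhibition in half an hour. It also blocks ANGPTL3, so the antibody's failure is expected even without a new factor.

Before running a column, make a mock wash by putting the same heparin buffer through a dish without cells. Mix one lipase preparation with plain buffer, mock wash or hepatocyte wash. Incubate them together at 37°C, sample at 0, 5, 10, 20, 30 and 60 minutes, and read blank-corrected rates at room temperature.

At each time, the inhibition attributable to cell material is 1 − (hepatocyte wash rate / mock wash rate). Start purifying only if this is reproducibly above zero. If the two washes overlap and decline faster than plain buffer, heparin explains your observation. The mock-versus-buffer comparison also verifies the destabilization, which is not yet well established.

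Should you proceed, match heparin across fractions and controls, because a column can concentrate it into a falsely inhibitory peak.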